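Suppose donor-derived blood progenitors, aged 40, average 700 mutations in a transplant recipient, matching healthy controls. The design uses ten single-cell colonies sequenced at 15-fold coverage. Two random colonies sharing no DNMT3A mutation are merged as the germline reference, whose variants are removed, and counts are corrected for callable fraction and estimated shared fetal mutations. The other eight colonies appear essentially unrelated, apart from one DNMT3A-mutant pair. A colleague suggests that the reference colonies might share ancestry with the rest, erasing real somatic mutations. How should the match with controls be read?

I start with what the subtraction removes: any mutation that a test colony shares with either reference colony. Unrelated blood lineages generally separate during development, so they share few somatic mutations, and the fetal correction covers those. To lose hundreds, a colony would have to belong to the same postnatal clone as a reference.

How likely is that here? Among the eight colonies, only one of 28 possible pairs is related. At that rate, the sixteen pairings between reference and test colonies would include roughly zero or one relationship. If one colony lost 300 mutations, the mean would drop by about 40, or 5%, and that colony would stand out as unusually low.

Could the apparent unrelatedness itself be an artefact? If one clone dominated the graft, subtraction would erase its trunk and leave its descendants looking independent, even without a DNMT3A driver. But blood progenitors gain roughly 15 to 18 mutations a year, so 700 already accounts for about forty years. A long hidden trunk would require both a clone encompassing most colonies and an excess of mutations that happened to replace what was erased. Nothing here suggests that coincidence.

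I would therefore read the match as real: these progenitors carry about the burden expected for their age, with no sign of a large addition from transplantation. Shared ancestry might hide a few tens of mutations from the average, so a small excess remains possible, but it is unlikely to conceal hundreds.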